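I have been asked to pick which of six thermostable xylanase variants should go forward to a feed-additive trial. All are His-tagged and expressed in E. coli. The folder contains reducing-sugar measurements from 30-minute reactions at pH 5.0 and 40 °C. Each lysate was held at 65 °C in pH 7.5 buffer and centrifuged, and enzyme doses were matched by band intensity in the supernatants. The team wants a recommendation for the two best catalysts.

My ranking assumes that equal doses meant equal amounts of dissolved enzyme. Those bands were measured before acidification, though. Protein that survives neutral heating can still mostly fall out of solution in acid, so a poor variant might simply be a preparation that precipitated. I know of this only for one reductase, and I cannot assume xylanases do it.

I will hold each preparation at assay concentration, pH 5.0 and 40 °C for 30 minutes, centrifuge, and compare pellet with supernatant by SDS-PAGE. If all stay dissolved and turn over xylan, the existing numbers can stand.

Otherwise I will remake all six without the heat step. I will capture them from clarified lysate on nickel resin, wash at neutral pH, elute with about 240 mM imidazole at pH 7.4, and desalt into dilute buffer at that pH. Eluting straight into acid could lose protein. The pH 5.0 buffer goes in only when I set up reactions, and I will measure the mixture's pH.

Then I will repeat the solubility and turnover check, assay matched doses, and choose two. Ranking now could discard our best catalyst.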